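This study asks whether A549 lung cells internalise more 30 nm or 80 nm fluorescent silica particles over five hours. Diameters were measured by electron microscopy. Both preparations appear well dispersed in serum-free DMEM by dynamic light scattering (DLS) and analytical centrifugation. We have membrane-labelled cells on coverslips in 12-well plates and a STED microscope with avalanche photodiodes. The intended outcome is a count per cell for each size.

**Exposure medium.** We will expose cells in DMEM with 10% fetal bovine serum. The existing sizing data cannot justify serum-free exposure, because silica that is dispersed in the liquid can still build micrometre-sized agglomerates on cells. Such masses saturate the photodiodes and offer no intensity minima for segmentation. Reducing excitation would lose the single particles, leaving our outcome unmeasurable. Serum prevents these large agglomerates, probably through protein adsorption.

**Dosing.** We will match number concentrations using N = C/(ρπd³/6), with mass concentration C, electron microscopy diameter d, and ρ = 1.8 g/cm³. Our target of 9 × 10¹⁰ particles/mL requires about 2.3 µg/mL at 30 nm and 43 µg/mL at 80 nm. Each well will receive 1 mL of freshly diluted suspension for five hours at 37 °C under the usual CO₂, followed by two washes and fixation.

**Criterion for proceeding.** A pilot coverslip for each size must show discrete spots without large surface clumps. Otherwise, we will lower both doses and repeat. DLS cannot replace these images, since it misses cell surfaces and serum proteins can mask small particles. The supporting evidence is narrow, so the pilot also tests whether the conditions suit our batches.

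**Counting.** We will acquire whole-cell stacks with 30 nm pixels and 130 nm steps, deconvolve, apply Otsu thresholds, and split signals by watershed. Only objects entirely within the filled membrane outline will count.

**Reporting.** Objects per cell will be the primary result. For agglomerates of width w, we will separately give chain, sheet, and sphere estimates of w/d, 0.91(w/d)², and 0.74(w/d)³ particles. Blur and bleaching make these rough ranges. If the ranking of sizes changes between models, we will call the comparison unresolved. All conclusions will apply to uptake with serum.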